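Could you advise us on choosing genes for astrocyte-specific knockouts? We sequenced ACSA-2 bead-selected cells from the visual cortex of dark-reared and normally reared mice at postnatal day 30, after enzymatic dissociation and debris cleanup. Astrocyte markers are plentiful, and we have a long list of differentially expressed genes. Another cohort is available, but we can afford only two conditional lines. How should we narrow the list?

Use that cohort to repeat the isolation before ordering any mice. Your sequenced cells may have been only about 60% astrocytes, because O4-positive oligodendroglia come along during ACSA-2 selection, and you risk deleting a gene in the wrong cell type. Capture those cells on anti-O4 beads first, then add ACSA-2 beads to the unbound fraction. Expect them to drop from about a third to a little over 5%, but stain both rearing groups for O4, since this estimate is provisional. Shortlist hits that persist and that in situ hybridization locates inside astrocytes.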